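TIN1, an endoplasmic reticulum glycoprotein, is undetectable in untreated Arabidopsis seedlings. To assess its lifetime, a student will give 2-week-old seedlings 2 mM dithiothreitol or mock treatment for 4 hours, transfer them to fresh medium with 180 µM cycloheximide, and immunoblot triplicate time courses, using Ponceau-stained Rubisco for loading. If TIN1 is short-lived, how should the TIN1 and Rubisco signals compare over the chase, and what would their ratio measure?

I start with a pool of TIN1 made during the four hours of stress. Cycloheximide at 180 µM, about 50 µg/ml, should stop further synthesis quickly, even if the induced transcript persists. Rubisco is abundant and turns over across days, so it should barely change during a chase of several hours.

I wonder whether dithiothreitol could misfold TIN1 or loosen its partners, making a stable protein look unstable. To mislead, it would have to damage much of the pool lastingly. Transfer to fresh medium lets this small reductant diffuse away and the ER reoxidize, and TIN1 is normally made under ER stress anyway. Some influence is possible, but I have no particular reason to expect it to dominate. The mock samples cannot supply an unstressed lifetime because they contain no detectable TIN1; they confirm induction and band identity.

If TIN1 is short-lived, I expect its band to fade while Rubisco stays essentially constant. Their ratio, normalized to the start of the chase, measures the fraction of induced TIN1 remaining. The time to reach 0.5 estimates its half-life in seedlings recovering from ER stress with translation blocked.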